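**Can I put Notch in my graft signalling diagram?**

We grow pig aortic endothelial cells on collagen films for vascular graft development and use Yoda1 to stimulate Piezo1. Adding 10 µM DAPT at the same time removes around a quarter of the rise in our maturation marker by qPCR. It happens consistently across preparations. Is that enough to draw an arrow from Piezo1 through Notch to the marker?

**Best answer:** Hold off on the arrow. DAPT can blunt Yoda1-driven calcium influx by around 30%, which alone might explain your drop. That estimate is tentative and may not transfer to pig cells, so run fura-2 with your own dosing schedule. Integrate each trace above baseline, subtract its no-Yoda1 control, and take 1 − (area with DAPT / area without) as the influx lost.

Also try the ADAM10 blocker GI254023X at 5 µM, verifying that Notch1 cleavage falls while influx holds. If your marker falls too, the pathway gains support. Otherwise, suspect the weakened calcium signal.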